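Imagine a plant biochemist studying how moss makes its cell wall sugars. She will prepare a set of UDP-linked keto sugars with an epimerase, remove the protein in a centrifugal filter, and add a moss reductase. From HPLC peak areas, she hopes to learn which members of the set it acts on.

An epimer's peak can shrink because a different epimer is being reduced, even after filtration.

**Does that apply to moss?**

It needs checking. It is known for one *Campylobacter jejuni* epimerase and filtration protocol, with GDP-linked sugars.

**What should she measure?**

She should follow products, beginning within five minutes, alongside a no-reductase control, a starting-sugar reaction never given epimerase and, if possible, a mixture with fewer epimers.

**What counts as a substrate?**

Counting losses can inflate the list, so she should include only sugars linked to a product.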